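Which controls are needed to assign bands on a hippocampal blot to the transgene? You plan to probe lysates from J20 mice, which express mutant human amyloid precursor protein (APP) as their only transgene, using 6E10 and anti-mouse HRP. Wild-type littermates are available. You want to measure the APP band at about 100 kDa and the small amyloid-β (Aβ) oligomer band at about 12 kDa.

The wild-type littermates are enough for this purpose.

Extra controls become necessary when mice express human tau and a band near 55 kDa is to be counted as Aβ. Hippocampus from PS19 tau mice produces such a band on 6E10 blots even though the animals lack human APP. Binding of 6E10 to human tau is the probable cause, with secondary binding to mouse IgG heavy chain still a possibility.

J20 mice have no human tau, and on a reducing gel the heavy chain runs far from both of your bands. Neither possible cause affects this measurement, so use the standard procedure.

1. Choose J20 and wild-type littermates matched for age and sex, and dissect and extract their hippocampi in the same way.
2. Measure protein concentration, and load equal amounts in reducing sample buffer. Use a gradient gel that resolves both sizes, with a molecular weight ladder and both genotypes on each gel.
3. Transfer under conditions that retain small proteins, and record a total-protein stain for normalization.
4. Block the membrane, incubate with 6E10, wash, and apply the secondary.
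5. Take unsaturated images. APP may need a much shorter exposure than the 12 kDa band, but always compare the genotypes within the same image.
6. Measure the two bands separately, subtract local background, and normalize each to the total protein in its lane.
7. Check the same positions in the wild-type lanes. A band present in J20 and absent from wild-type can be assigned to the APP transgene.

That assignment tells you where the signal comes from. It does not give the exact molecular composition, since 6E10 recognizes APP fragments as well as Aβ. A later project on a band near 55 kDa would need a secondary-only blot and an end-specific antibody. For the two bands you want now, proceed with the wild-type comparison and order no tau-only tissue.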